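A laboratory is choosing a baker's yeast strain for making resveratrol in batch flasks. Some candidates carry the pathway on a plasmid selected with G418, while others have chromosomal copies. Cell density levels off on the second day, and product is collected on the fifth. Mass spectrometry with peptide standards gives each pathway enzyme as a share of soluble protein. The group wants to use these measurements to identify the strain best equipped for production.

An enzyme's share of protein reflects its synthesis and breakdown relative to all other proteins. These rates change as growth slows, and they need not change equally across strains. G418 requires cells to stay resistant, which they can do while pathway expression falls.

Call the early exponential share E and the share on entering stationary phase L. Define retention as R = L/E. For strains A and B, it follows that:

L(A)/L(B) = [E(A)/E(B)] × [R(A)/R(B)].

An exponential harvest measures only the first factor and silently sets the second to one. Yet if two strains start equal and only one halves, a twofold gap goes unseen. Measuring L captures both factors.

With one harvest, therefore, use pilot curves to sample triplicates as each strain reaches its plateau, matching pH and antibiotic exposure where possible. With two, add E and calculate R. Values clearly below one indicate fading.

The algebra is general, but the experimental support is sparse and bacterial. Check the ranking against final resveratrol titers, which take precedence.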